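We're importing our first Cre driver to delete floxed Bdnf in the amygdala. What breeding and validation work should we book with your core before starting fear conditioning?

Book rederivation or quarantine, genotyping setup, two generations of crosses, and a small validation cohort. Allow about eight to ten months before behavior, and send the vendor's health report first.

Cross the driver to homozygous floxed Bdnf mice, then cross Cre-positive flox/+ offspring to flox/flox mates. A quarter will be conditional knockouts. For production, pair these with Cre-negative flox/flox mice to get half knockouts and half littermate controls. Check which parent should carry Cre, since many drivers recombine in the germline, and genotype for the deleted allele as well as Cre and flox.

In parallel, cross the driver to a reporter such as Ai14 and survey the whole brain. Few drivers are amygdala specific, so look closely at hippocampus, cortex and hypothalamus. Reporters recombine more readily than many floxed genes, so confirm loss with an in situ probe against the floxed coding exon in three or four mice per genotype, plus qPCR on punches. Use a fluorescent in situ at the age of testing, and count Bdnf-expressing cells against controls in the amygdala and other reporter-positive regions. Chromogenic staining can look nearly normal despite substantial mosaic deletion, probably because expressing cells mask their negative neighbors. Protein can mislead because afferents bring BDNF in.

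Reserve body weight, open field, hearing and shock sensitivity checks, since Bdnf loss can cause obesity, hyperactivity and anxiety. Plan on roughly 12 to 15 mice per group, including Cre-only controls. If the driver proves too broad, AAV-Cre injected into adult floxed mice gives better control of place and timing.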